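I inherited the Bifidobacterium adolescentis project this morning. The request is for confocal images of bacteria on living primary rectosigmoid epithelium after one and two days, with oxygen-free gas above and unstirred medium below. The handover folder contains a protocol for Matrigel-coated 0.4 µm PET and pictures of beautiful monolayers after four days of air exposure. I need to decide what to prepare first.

Those pictures only tell me the cells cope in air. With apical oxygen gone and bacteria present, I could lose most of the sheet by my first time point. Could I just buy 8 µm inserts? No, the cells would never close up. I need a dried collagen film over those pores, so fabrication comes first.

I'll anchor it using 5 minutes of plasma, an hour of 5% aqueous 3-aminopropyltriethoxysilane, a wash, and 30 minutes of 1% glutaraldehyde. Once the PET is dry, I'll gel 200 µL of neutralized collagen I (1 mg/mL) in a 12 mm mold, then dry it at 40 °C for at least 5 hours. Rinsing, mounting on oxygen-impermeable inserts, disinfection, and 1% Matrigel follow.

The film might soften the surface or spread nutrients, but that is unproven, and I can't assume it suits our donor. I'll put both supports through the whole exposure and tile-scan them, since a death stain can't count absent cells. Day two worries me most, because death rises then even with the film.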